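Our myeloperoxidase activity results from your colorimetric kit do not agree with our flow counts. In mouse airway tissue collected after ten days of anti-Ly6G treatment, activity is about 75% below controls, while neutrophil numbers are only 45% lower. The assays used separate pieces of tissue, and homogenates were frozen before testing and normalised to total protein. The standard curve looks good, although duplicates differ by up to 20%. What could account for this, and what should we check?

The likeliest explanation is that the remaining neutrophils yield less activity per cell, through degranulation or altered maturity after ten days of treatment. Activity and counts need not agree, but we would check these points before concluding that:

- Your flow gate may include monocytes or eosinophils, particularly as the treatment masks Ly6G. Confirm identity with intracellular Ly6G or S100A9.
- The denominators differ. Compare activity and absolute counts per milligram of tissue, since protein leakage and blood alter total protein. Next time, perfuse, mince and split one sample.
- Extraction may be incomplete, or the homogenate inhibitory. Test twofold dilutions and an MPO spike, aiming for 80 to 120% recovery. If results are poor, dilute further or extract the pellet in 0.5% HTAB in 50 mM phosphate, pH 6, after checking compatibility with your kit protocol.

Duplicates differing by 20% are unlikely to explain the whole gap, but aim for under 10% by clearing lysates thoroughly and running triplicates. Store single-use aliquots at minus 80°C, with identical freezing histories.

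Start with the dilution and spike plate, including wells with the MPO inhibitor 4-ABAH, because haemoglobin and eosinophil peroxidase also generate signal. If that passes, assay equal numbers of sorted neutrophils from each group. Meanwhile, use validated flow counts as your measure of depletion.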